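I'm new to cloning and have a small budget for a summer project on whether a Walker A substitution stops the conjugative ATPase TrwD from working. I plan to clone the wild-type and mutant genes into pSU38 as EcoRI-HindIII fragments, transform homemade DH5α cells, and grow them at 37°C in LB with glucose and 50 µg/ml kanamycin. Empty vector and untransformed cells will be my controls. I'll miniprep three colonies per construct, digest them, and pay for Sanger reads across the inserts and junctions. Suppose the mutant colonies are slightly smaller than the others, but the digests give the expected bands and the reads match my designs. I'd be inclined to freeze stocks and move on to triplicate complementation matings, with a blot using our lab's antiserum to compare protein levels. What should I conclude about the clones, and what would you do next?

If the digests are right and the reads cover both inserts and their junctions, you can conclude that you have the intended clones. Slightly smaller colonies do not undermine that, and they do not yet tell you whether TrwD works.

The size difference could come from plate crowding, recovery after transformation or a mild burden from the mutant protein, since glucose reduces lac expression without abolishing it. Serious toxicity would carry the risk of selecting clones with broken inserts, but your digests and reads argue strongly against that. Kanamycin failure is also unlikely as long as your untransformed cells did not grow. A change elsewhere in the plasmid remains possible, but I think it too unlikely to justify more sequencing on your budget.

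The more important ambiguity comes later, because poor transfer could mean an inactive protein, a missing protein or a mating that simply failed. Your plan already separates these. Rescue by the wild-type gene above the empty vector shows that complementation works, and the blot shows whether the mutant protein accumulates in the donors. Slower growth could lower transconjugant numbers a little, but the usual calculation of transfer per donor largely accounts for that, and a slight growth defect would hardly explain a drop of several orders of magnitude. Background transfer with comparable protein would therefore support loss of function, whereas a much fainter band would leave poor expression or instability as explanations. Neither result would directly measure ATP hydrolysis.

Freeze the verified clones and go on to the triplicate matings and blot as you planned. Nothing you describe calls for recloning or a separate investigation of colony size.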